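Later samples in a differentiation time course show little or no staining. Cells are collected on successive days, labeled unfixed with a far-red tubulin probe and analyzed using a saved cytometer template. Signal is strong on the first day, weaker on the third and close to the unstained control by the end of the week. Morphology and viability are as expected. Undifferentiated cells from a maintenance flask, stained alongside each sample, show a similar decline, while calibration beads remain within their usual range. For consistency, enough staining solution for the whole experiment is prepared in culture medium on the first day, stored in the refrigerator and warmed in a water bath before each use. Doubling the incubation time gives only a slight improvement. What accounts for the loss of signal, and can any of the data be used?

The stored staining solution has most likely lost its activity. The undifferentiated cells decline too, which argues against differentiation, and stable beads argue against the cytometer. Dilute probe kept in medium and repeatedly warmed can degrade, aggregate or stick to plastic, and longer incubation cannot replace what has been lost.

To confirm this, split some maintenance cells and stain them with the old solution and a fresh dilution, alongside an unstained tube. If fresh probe restores the first day's signal, you have your answer. If both are dim, try a new stock vial. If the mix included verapamil to block efflux, replace that too.

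The first day's staining is usable, as are morphology, counts, scatter and independently measured viability throughout. Later tubulin intensities cannot be compared across days, and dim cells cannot be called negative. Day 3 may support a qualitative comparison with its same-day control if both are clearly above background. I would not rescue the series by normalizing to the controls, since the two cell states may respond differently to falling probe concentration.

For the repeat:

1. Freeze single-use aliquots of concentrated stock in dry DMSO at -20°C, protected from light, and dilute into warm medium just before use.

2. Keep cell density, concentration and timing constant. Your first day's conditions worked, so retain those. For SiR-tubulin, 0.1 to 1 µM for about an hour at 37°C is a reasonable titration range.

3. Keep running the beads and maintenance cells, and check that control before staining each valuable sample. Include unstained cells at every stage, because autofluorescence can change with differentiation.

4. Compare early and late cells with and without about 10 µM verapamil, since changing efflux can mimic changing microtubule content.

If daily live staining remains variable, fix each time point and stain them all together with an anti-tubulin antibody, bearing in mind that this can detect soluble tubulin as well as polymer.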